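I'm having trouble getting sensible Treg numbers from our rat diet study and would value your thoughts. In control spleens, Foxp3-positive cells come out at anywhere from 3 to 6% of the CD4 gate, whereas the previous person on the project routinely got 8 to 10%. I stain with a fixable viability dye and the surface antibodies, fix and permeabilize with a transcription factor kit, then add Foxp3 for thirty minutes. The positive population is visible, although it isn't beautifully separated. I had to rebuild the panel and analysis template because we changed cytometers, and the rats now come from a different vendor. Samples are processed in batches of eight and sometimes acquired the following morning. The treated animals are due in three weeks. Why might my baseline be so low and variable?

My best bet is that your rebuilt CD4 gate includes non-T cells. In rats, most marginal zone B cells express CD4, as do monocytes, macrophages and some dendritic cells. These B cells are numerous, and variable recovery of any of these populations can dilute the Treg percentage. In order, I'd check:

1. The gate may be too broad. Select live singlets, then CD3 or TCRαβ, then CD4. If you lack a T cell marker, add one and stain a fresh spleen. A rise towards 8 to 10% would largely settle it. Regating old files on small, low side scatter, CD4-bright cells reduces myeloid contamination, but can leave marginal zone B cells, many of which are as bright as T cells. Exclude them with CD45RA if you stained for it.

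2. Weak staining may be hiding Foxp3-dim cells. Titrate the antibody (FJK-16s works in rat) in PE or APC, block with 2% rat serum, and stain for 45 to 60 minutes in permeabilization buffer. Recheck compensation, and set the gate using CD4-negative T cells and a fluorescence-minus-one control. Most positives should be CD25-positive.

3. Timing may add scatter. See whether low values track batch or overnight storage. Keep fixation time constant, and store washed cells in staining buffer, dark at 4 °C.

4. The new rats may simply differ, although that better explains a shifted baseline than a variable one.

This week, split three control spleens to compare 30 and 60 minute staining, acquiring both immediately and next morning. If well-separated Tregs remain consistently low among CD3-positive CD4 T cells, accept that baseline, and balance diet groups across every batch.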